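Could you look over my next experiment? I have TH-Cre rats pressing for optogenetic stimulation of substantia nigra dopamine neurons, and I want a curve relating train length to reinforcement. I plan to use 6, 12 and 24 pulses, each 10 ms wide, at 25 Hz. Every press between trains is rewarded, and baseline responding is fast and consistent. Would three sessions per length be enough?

Change the schedule before settling the session count. If your shortest train already drives near-maximal pressing, replication will only give you a more precise flat curve.

1. Switch off any cues and impose a 1 s lockout after each train finishes. This asks whether the train sustains responding through an interruption.
2. Calibrate with successive 10-minute blocks at 0, 1, 3, 10 and 0 s, using one length daily. The starting value comes from mouse VTA stimulation, where 3 s can suppress all pressing substantially. Labs disagree, and gradually trained rats can handle 20 s, so extend the wait if all rates stay high. Shorten it if all fail.
3. Using minutes 6–10, test for a within-rat interaction between length and lockout on square-root press counts. Confirm that any advantage survives excluding presses during stimulation.
4. Calculate availability as 300/(duration + lockout). Your trains last 0.21, 0.45 and 0.93 s, allowing roughly 250, 205 and 155 rewards per five minutes at 1 s. Scarcity therefore cannot explain weaker pressing for short trains.
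5. Pilot random ratios of 5–10 as well. They can distinguish 50 Hz from 20 Hz in rats, but may not distinguish lengths, and steep ratios can collapse responding.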